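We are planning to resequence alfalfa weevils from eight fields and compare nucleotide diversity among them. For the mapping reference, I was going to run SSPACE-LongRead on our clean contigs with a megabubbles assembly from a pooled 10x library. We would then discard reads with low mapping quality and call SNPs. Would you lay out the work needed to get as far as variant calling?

Change the reference before you map anything. Your scaffolding recipe is known to create false duplicates in one weevil species, affecting most BUSCO genes even though the contigs start clean. When a locus appears twice, reads fit both places and receive low mapping quality. Your filter would then remove them along with the variants they carry.

1. Obtain linked reads from one weevil. Using a single animal is a recommendation that hasn't been tested side by side with pooling. Estimate genome size from the k-mers in its reads.

2. Export the Supernova assembly as pseudohap2, and use only one pseudo-haplotype as your mapping reference. This is the step that matters most. Megabubbles puts alternative haplotypes in one file, whereas this export, from one animal, sharply lowers duplication and preserves BUSCO completeness.

3. Search that sequence for remaining allelic copies. Look at BUSCO duplication, regions with half the typical coverage, and any length in excess of your estimate. If they indicate such copies, apply Purge Haplotigs and search again.

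4. If you then scaffold with another assembly, even a pseudo-haplotype, compare BUSCO duplication and length for every input and the product, excluding scaffolds shorter than 250 bp. Accept the product if duplication remains low and its length agrees with the estimate.

5. Otherwise, align reads to an assembly that has only one copy of each doubtful gene. Coverage near double that of single-copy genes supports a real duplication, which you should retain. Equal coverage exposes a false copy, although it says nothing about the mechanism. In that event, return to the sequence from step 3. Extra scaffolding can improve the duplication score while leaving the excess in place, so don't rely on it.

Once a reference passes, freeze that version and call SNPs from all eight fields against it.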